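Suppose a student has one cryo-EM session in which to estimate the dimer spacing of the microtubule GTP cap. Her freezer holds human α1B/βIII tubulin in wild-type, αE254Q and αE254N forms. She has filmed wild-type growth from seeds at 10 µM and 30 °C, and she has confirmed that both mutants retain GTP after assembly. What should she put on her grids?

Each added dimer lengthens one of 13 protofilaments by 8 nm, so at concentration C, v = (8 nm/13)(kon·C − koff). Both rate constants depend on lattice contacts, making speed a test of fidelity.

A pure mutant repeats its perturbation at every dimer junction, which probably amplifies it. Even conservative Q grows too fast, overnucleates and curves, while N grows slowly. Mixing interrupts the repetition.

Speed varies nonlinearly with the Q fraction f, so she should sample 5–30% densely at 10 µM, include both pure mutants and fit the empirical curve v(f) = vN + A[1 − exp(−f/f₀)]. Setting this equal to wild-type speed gives

f* = −f₀ ln[1 − (vWT − vN)/A].

She should expect about 0.2, meaning 2 µM Q and 8 µM N.

Speed now matches by construction, so validation must come from nucleation, persistence length and protofilament number, with mass spectrometry confirming composition.

She should freeze that mixture undecorated and reconstruct 13-protofilament microtubules without symmetry. It remains a mimic, but should show about 1.7 Å of expansion over GDP, twice that of pure Q.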